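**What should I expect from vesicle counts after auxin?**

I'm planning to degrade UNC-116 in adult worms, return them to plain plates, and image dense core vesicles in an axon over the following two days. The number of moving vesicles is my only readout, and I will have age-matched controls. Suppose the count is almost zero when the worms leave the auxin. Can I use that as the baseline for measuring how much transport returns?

**Best answer**

A score at auxin removal is a fair baseline when it is already near its floor. The trouble arises with readouts that still have room to fall, such as swimming, which can look intact after a kinesin-1 pulse and fail a day later. Your count is almost zero, so it cannot get appreciably worse. Any rebound may be slow or incomplete, because the motor returns slowly, and a flat count alone would not show permanent damage. Go ahead with removal as your baseline, and report later counts beside those of your controls.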